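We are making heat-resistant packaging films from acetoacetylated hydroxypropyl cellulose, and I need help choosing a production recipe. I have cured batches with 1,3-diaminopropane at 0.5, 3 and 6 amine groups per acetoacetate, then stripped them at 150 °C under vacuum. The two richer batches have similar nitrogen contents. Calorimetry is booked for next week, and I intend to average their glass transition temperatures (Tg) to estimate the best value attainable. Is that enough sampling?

Tg plotted against feed can have a peak when the diamine is able to form a favorable ring, and your batches skip the likely summit. In excess, diaminopropane often binds through one end, and the other apparently adds back onto the same enamine. Its three-carbon spacer gives a six-membered aminal that endures stripping but does not crosslink. Both rich batches could therefore have depressed Tg values, whatever their nitrogen contents, and averaging them would understate what is attainable.

Before next week, add feeds of 1.0, 1.2, 1.4, 1.8 and 2.4. Process a long ether diamine identically as a control that should level off. Record each transition's position and width, and compare crosslinking through swelling or rubbery modulus. In infrared spectra taken before and after stripping, watch for 1739 cm⁻¹ returning with 1238 cm⁻¹ but without the 1714 cm⁻¹ ketone band.

Choose the feed at your measured maximum, probably near 1.0–1.2, or change to a longer diamine. This explanation rests on indirect evidence from a different polymer, so verify it in your cellulose films.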